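When two routes lead to one result, the result cannot tell you which was taken.

To ask whether a phage needs certain sugars on Salmonella, you might cut the surface sugar chains short. But that also strips away their outer portion, uncovering a protein that the phage may use instead. Infection continues, and a sugar needed in normal cells looks dispensable.

Or you might engineer bacteria to insert phosphoserine at a stop codon, and count full-length protein as success. In strains lacking the factor that ends translation there, ordinary amino acids can fill the gap, and a handsome yield may carry little phosphate. In both cases, you explain the output wrongly because you have counted only one way of making it.

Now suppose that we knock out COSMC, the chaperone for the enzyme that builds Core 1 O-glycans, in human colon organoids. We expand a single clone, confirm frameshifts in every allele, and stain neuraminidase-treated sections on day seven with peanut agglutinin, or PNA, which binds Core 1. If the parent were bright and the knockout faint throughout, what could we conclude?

We have removed one helper and looked only at the finished product. Any other helper could keep some product coming. PNA staining, like infection or protein yield, carries no record of its origin, so calling the faint signal background could overstate our loss of Core 1. Unlike the phage's detour, though, this one should leave only a trace. We know that from the particular system, and no analogy would supply it.

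Complete COSMC knockouts in human lines, including HEK293, can retain weak staining, probably because COSMC2, once presumed a pseudogene, inefficiently supports the synthase C1GALT1. In organoids that is a suspicion to test. Stain a C1GALT1 knockout at the same long exposure to establish background. If your clone is brighter, delete COSMC2 too, which should remove the excess if it is responsible. Until then, conclude only that Core 1 is strongly reduced.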